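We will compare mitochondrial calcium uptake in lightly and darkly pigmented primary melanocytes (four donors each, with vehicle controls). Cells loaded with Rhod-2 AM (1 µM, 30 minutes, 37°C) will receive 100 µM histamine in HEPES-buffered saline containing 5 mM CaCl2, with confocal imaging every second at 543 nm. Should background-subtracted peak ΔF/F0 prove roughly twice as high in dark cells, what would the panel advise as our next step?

Rhod-2 is a single-wavelength dye, and here it is being compared between cells that differ in melanin, which absorbs both the 543 nm excitation and the emitted light. The groups could also differ in dye loading and mitochondrial mass.

These factors would seriously affect raw intensity, but they scale the baseline and the peak together, so they largely cancel in background-subtracted ΔF/F0. A cell that returns half as much light gives the same fractional rise, only with more noise. Pigment distribution should change little during the seconds needed to reach the peak, and any residual pigment autofluorescence would inflate F0 and shrink the response in dark cells. To create a twofold excess artificially, one would need something like a baseline close to background or markedly different dye compartmentation, and nothing described points to either.

The panel would therefore accept a twofold difference, if consistent across the four donors per group, as good evidence of a larger histamine-evoked mitochondrial calcium response in dark melanocytes. It should be reported as a relative response, since fluorescence is not linear in calcium concentration.

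The next step is to find where the difference arises. Measure cytosolic calcium under the same stimulus to learn whether the mitochondria receive a larger signal or take up more from a similar one, and compare MCU abundance and membrane potential. Then knock down MCU and test whether the response and melanin content both fall.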